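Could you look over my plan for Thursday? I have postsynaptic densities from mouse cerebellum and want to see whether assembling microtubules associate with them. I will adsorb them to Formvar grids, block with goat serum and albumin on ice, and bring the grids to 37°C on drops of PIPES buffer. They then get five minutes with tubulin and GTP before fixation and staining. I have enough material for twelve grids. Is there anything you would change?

Replace the warm PIPES drops with a second block: 10% goat serum containing 1:100 protease inhibitor cocktail, for 15 minutes at 37°C. Formvar blocked only on ice can remain adhesive once warm, so microtubules stick beside your densities and look bound. Warming may expose fresh sites, and buffer contains nothing to cover them.

Keep your cold blocks, with inhibitors in that serum too. After the warm serum, rinse briefly, float the grids on cold tubulin with GTP, and move them to a humid 37°C chamber for your five minutes.

Before spending any sample, try three kinds of empty grid, since this advice rests on largely qualitative evidence from one system. Unblocked grids will show that your tubulin assembles, cold-blocked grids will show how much sticking remains, and twice-blocked grids should be nearly bare in random fields. If they are not, extend the warm serum and check again.

On Thursday, include size-matched latex beads under identical blocking as your chance-contact baseline, tubulin alone to recognize lookalike particles, and densities with only GTP to reveal damage.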